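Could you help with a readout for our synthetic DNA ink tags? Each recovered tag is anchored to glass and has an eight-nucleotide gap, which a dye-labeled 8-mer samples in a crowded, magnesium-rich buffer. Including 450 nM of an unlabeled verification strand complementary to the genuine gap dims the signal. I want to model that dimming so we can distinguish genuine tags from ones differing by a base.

Most people would first fix the probe's residence time and let the verification strand reduce only the arrival rate. That can overestimate residence times, because a few hundred nanomolar of complementary strand can end visits early even where no toehold was designed. Plan on visits becoming briefer as well as rarer.

Record genuine and one-base-altered tags at 0, 100, 200, 450 and 600 nM strand. Fit residence times in every condition, taking the population-weighted mean τ if two exponentials are needed. Then estimate k from the trial relation 1/τ = 1/τ₀ + kC, where C is strand concentration and τ₀ is the value without it.

Tally arrivals separately, using faster frames to catch brief visits. Finish without the strand to confirm that the tags survive. Adopt the concentration at which localizations per tag differ most clearly, expecting altered tags to dim much less.

Experience with this effect varies among laboratories, and its mechanism is unsettled. Let your titration decide: if τ holds steady, the arrival-only model will do.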